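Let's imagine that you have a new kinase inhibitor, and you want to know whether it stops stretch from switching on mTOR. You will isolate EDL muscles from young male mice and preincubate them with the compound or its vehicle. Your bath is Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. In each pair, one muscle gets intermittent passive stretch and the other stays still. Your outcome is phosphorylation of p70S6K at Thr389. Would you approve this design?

Some of you will hesitate over the buffer, so let's recall when it causes trouble. If you stretch a mouse EDL in that solution, mTOR signaling goes up, but you see no detectable increase in protein synthesis. In high-glucose DMEM you see both. Anyone who wants to measure stretch-induced synthesis should therefore use DMEM and follow the incorporation of a tracer.

Now look at what we're measuring today. Our outcome is the phosphorylation itself. That response is present in supplemented buffer, and it depends on mTOR, so the inhibitor has something to block. Nothing in our question requires synthesis to move.

You need four groups: vehicle at rest, vehicle with stretch, inhibitor at rest and inhibitor with stretch. Give them all the same solvent concentration, and express phosphorylated p70S6K relative to the total protein of that kinase. Confirm that stretch raises the ratio with vehicle, and then test whether the compound shrinks that rise. So yes, approve the design, and make up the buffer.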